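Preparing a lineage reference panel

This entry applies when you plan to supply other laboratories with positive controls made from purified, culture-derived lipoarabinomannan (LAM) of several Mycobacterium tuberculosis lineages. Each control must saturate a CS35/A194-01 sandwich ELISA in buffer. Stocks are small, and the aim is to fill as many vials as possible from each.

1. Deacylate each stock in 0.25 N NaOH, reserving a portion for mock treatment. Across lineages, native LAM needs about 8- to 10-fold more material for saturation, likely in part because esters conceal epitopes.
2. Neutralize, desalt and match the portions by recovered carbohydrate, so that handling losses cannot skew the comparison.
3. Titrate by CS35 capture. Coating LAM straight onto polystyrene misleads, since treatment sharply weakens the CS35 signal there.
4. Fill the vials with deacylated LAM at a concentration on its own plateau, and label them for capture assays with this pair.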